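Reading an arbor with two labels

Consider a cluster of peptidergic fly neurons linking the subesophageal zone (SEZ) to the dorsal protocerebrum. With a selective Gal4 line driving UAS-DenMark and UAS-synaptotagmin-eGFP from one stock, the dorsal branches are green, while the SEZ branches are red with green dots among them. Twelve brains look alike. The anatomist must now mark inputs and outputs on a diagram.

Mark probable SEZ input and dorsal output, and note the SEZ dots as uninterpreted. They resemble local release sites, but this reporter can stain the SEZ aberrantly however selective the driver, and all twelve brains share it. Support for this artifact is limited, so test the stock by crossing it to flies without Gal4. Stain and image those progeny together with experimental brains, using identical settings. Accept only dots that follow the neurons' branches in single sections and clearly exceed control variation. Matching controls leave local output unproven, whereas blank ones remove the concern.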